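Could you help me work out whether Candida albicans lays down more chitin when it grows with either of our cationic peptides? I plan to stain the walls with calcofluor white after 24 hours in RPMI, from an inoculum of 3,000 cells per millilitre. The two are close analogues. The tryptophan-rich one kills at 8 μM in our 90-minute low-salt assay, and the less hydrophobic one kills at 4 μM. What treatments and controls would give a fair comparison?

Compare untreated cells with each peptide at a dose producing similar partial inhibition. Wall remodelling requires living cells, so finding those doses matters most.

Avoid scaling both buffer values up by one salt factor. Your tryptophan-rich analogue may keep much of its activity in RPMI, and a day's exposure of so few cells can make up the remainder. Even 8 μM could stop growth, while the apparently stronger peptide might do little at that concentration.

Titrate both from 0.4 to 100 μM in doubling steps, with your planned medium, inoculum and timing. Find where the XTT signal drops by 90%, then begin at a quarter to a half of that concentration for each. If you must skip this, try 2 to 4 μM of the tryptophan-rich analogue and 32 to 60 μM of the other. Those are extrapolations from sparse evidence.

Either way, grow a dilution series alongside. Stain cultures that grew well but less than controls and mostly exclude propidium iodide. Then compare calcofluor intensity in intact cells of similar morphology, using identical imaging settings.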